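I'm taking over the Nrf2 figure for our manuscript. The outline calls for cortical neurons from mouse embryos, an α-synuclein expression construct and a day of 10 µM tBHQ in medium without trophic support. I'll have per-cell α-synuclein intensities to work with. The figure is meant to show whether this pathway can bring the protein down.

The outline needs two changes. These neurons repress Nrf2, so I'll first give 8 hours of 1 µM trichostatin A. Crucially, I must also change activator, because that tBHQ dose stresses neurons and leaves α-synuclein without a detectable drop even after pretreatment. Following the pretreatment with 24 hours of 250 nM CDDO-TFEA does lower it.

I'll exclude astrocytes, verify de-repression through Nrf2 mRNA, and plot Hmox1, Nqo1, the stress marker Jun and survival beside α-synuclein. The figure will rest on the CDDO-TFEA combination.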